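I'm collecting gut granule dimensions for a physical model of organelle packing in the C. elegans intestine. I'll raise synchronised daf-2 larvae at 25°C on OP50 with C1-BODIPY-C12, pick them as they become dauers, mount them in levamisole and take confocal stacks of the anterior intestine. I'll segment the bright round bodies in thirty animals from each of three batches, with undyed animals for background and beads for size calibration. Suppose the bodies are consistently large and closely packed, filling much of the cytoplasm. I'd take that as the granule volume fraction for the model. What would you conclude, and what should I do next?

Large, closely packed bodies would make me suspect that you were mostly measuring lipid droplets. C1-BODIPY-C12 is a fatty acid analogue. When fed to worms it can accumulate in gut granules, which are lysosome-related organelles, but it is also incorporated into stored fat, which sits in a separate compartment. Treating bright round bodies as granules is safe only where granules dominate the labelled population. Your daf-2 larvae at 25°C build up heavy fat stores on the way to dauer, while they are still eating the dye, so that condition probably fails. Crowded cytoplasm is just what those stores would look like.

Your controls would not expose the mistake. Undyed animals show how much signal is autofluorescence, and beads check dimensions, but neither identifies the organelle holding the dye. Agreement across ninety animals would not help either, since droplets would be just as reproducible.

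Other explanations seem weaker. Dauers stop feeding, but yours will have taken up the label beforehand. Levamisole acts on muscle and is unlikely to swell intestinal organelles much during a short mount. Axial blur can merge neighbours and inflate volumes, and dauer constriction may add to the crowding, but correcting for either would still leave you with bodies of unknown identity.

I would conclude only that dye-accumulating bodies fill much of the cytoplasm, and keep that number out of the model as a granule fraction, since it risks being a large overestimate. Before collecting the three batches, cross a gut granule membrane marker such as PGP-2 tagged with a red fluorescent protein into your daf-2 strain, and image a few dyed dauers with sequential channels. Then segment granules by the marker, counting only the bodies it outlines. If most of the large green bodies lack that outline, they are very likely droplets, and belong in your model as a second population competing for space.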